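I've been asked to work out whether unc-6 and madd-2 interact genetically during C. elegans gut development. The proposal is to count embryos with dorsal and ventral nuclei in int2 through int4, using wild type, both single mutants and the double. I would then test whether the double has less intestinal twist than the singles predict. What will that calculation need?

It needs sound single-mutant baselines, and nuclei could mislead me. In either mutant they can lie dorsal and ventral despite defective rotation, though I have no rate for that. By membrane outlines, almost no single-mutant embryos complete all three rotations, leaving that score little room for enhancement. When int2 does turn fully, it usually turns backwards.

I'll label membranes in uncompressed, stage-matched embryos and score each ring's boundaries against the dorsal and ventral midlines in transverse projections. I'll track direction separately by gentle time-lapse, then compare genotypes ring by ring.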